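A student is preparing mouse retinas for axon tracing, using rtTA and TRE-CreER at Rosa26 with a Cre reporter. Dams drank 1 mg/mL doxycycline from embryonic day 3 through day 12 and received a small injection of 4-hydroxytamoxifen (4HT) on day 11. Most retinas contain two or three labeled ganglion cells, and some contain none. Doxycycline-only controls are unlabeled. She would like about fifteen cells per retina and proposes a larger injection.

Question 1: When would extra 4HT be futile?

Answer: It would fail if the Tet promoter had lost inducibility, probably through silencing, as can happen when doxycycline begins after about E5.

Question 2: Does that concern apply to her mice?

Answer: No. She began at E3, inside the E2–E4 window, and her labeled cells show that induction works. Some blanks are normal in sparse labeling.

Question 3: How should she proceed?

Answer: She should raise 4HT stepwise as proposed, leave doxycycline unchanged, and select the dose yielding the most traceable retinas.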